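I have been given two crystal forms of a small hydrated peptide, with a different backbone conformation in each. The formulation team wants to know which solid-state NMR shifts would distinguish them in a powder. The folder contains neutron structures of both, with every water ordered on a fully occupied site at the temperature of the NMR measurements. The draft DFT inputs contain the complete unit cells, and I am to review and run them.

I should keep the waters and run the usual periodic calculations on both cells.

I would consider removing water if these were a few snapshots from a solution simulation. There, each frame catches a different fleeting arrangement, and the scatter can overwhelm the difference between conformations, making continuum alone preferable. Here the waters occupy fixed sites repeated throughout each crystal. Their effect on the shifts is part of what the spectrometer measures, and deleting them would remove real hydrogen bonds.

I will relax both structures under identical settings with the measured cell dimensions fixed, converge the plane-wave cutoff and k-point grid, and calculate GIPAW shieldings. After converting with δ = σ(reference) − σ + δ(reference), I will rank all sites by their difference between forms. Useful markers must differ by comfortably more than the linewidth and the expected calculation error, and must avoid other peaks.

Labs report varying success with calculated shifts of hydrated peptides, so I will check my choices against a spectrum of each pure form.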